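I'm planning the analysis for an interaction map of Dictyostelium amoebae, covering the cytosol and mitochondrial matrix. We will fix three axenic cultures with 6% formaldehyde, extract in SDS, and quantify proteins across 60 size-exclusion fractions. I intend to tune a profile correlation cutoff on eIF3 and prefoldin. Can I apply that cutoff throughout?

You would be letting a few survivors of a severe treatment speak for everything else. Such treatments damage components unequally, and what they destroy looks naturally missing. When schistosome larvae are digested to let antibodies in, cilia still stain well while nerves often go dark, probably because their binding sites are lost.

Your reference complexes could be those cilia. If SDS dismantles matrix complexes, you will miss real partners, and no cutoff will recover them. Freed proteins of similar size may even correlate well.

Formaldehyde's success in the cytosol doesn't establish success in the matrix. In human cells given 6% for 30 minutes, the small mitoribosomal subunit and most of Complex I run as monomers, probably for want of crosslinks. Your amoebae need their own check.

Before scoring, examine known complexes from each compartment, with a native separation for comparison. Exclude void peaks and those at about twice monomer mass or less. If the matrix references hold together only natively, build that part of the map from native data, with its own cutoff.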